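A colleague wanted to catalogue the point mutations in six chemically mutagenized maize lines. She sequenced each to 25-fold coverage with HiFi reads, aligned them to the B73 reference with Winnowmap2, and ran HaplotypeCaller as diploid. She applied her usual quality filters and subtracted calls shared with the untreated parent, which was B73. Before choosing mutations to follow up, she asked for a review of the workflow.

The workflow is sound. Concern would arise if these plants differed structurally from the reference, because reads from unrepresented sequence can map confidently to related repeats and create false variants in trusted regions. In that setting Winnowmap2 tends to give lower F1 than minimap2, and filtering simulated reads by origin is a useful diagnostic. Her lines, however, are B73 with induced point mutations, so essentially every read has a correct place to go. Subtracting the parent handles small stock differences. She should keep her alignments and proceed to choosing candidates.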